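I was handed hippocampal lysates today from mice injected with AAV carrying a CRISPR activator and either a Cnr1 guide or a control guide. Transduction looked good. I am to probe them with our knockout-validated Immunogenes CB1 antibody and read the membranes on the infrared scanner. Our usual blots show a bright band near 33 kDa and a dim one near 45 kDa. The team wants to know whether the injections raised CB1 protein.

My instinct is to box the bright band, but vanishing in a knockout doesn't mean growing with transcription. I should expect 33 kDa to stay flat while 45 kDa rises, two- to fivefold in culture and nearer twofold in tissue. Boxing both would dilute that rise on any scanner.

I'll commit to 45 kDa now, check both bands' linearity with dilutions, and report each loading-normalized signal over its own control mean. Other labs get mixed results, so I'll also verify the increase with a second antibody.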